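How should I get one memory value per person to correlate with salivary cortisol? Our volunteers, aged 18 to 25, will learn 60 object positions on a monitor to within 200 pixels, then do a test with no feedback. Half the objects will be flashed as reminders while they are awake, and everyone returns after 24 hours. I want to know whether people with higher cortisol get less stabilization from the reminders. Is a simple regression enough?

Your 200-pixel tolerance, followed by a test that nobody corrects, is the detail that matters. People will finish that test with slightly wrong answers, and around three quarters of their next-day placements will be closer to those answers than to the targets. Your stabilization value has to allow for this before it enters any regression.

The tempting value is final error minus baseline error, but that throws away direction. An object that starts 120 pixels off and shifts 50 pixels at right angles ends 130 pixels off. You would record a change of 10 and feed a poor description of the movement into your cortisol model.

I would proceed as follows.

1. Specify now that stability is primary and accuracy secondary.
2. Save the target, baseline and final coordinates for every object.
3. Exclude wild baseline guesses by a rule fixed in advance, since they provide no meaningful starting point.
4. Match each volunteer's reminded and unreminded objects on baseline error.
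5. Calculate drift, the distance between that volunteer's two placements of an object: √[(x_final − x_baseline)² + (y_final − y_baseline)²]. This is the essential step.
6. Calculate error in the same way, substituting the target for the baseline placement.
7. For each volunteer, subtract mean reminded drift from mean unreminded drift. Positive values mean the reminded objects moved less. Form the equivalent difference for error.
8. Regress each difference on cortisol, and give both slopes with confidence intervals.

The two results may disagree, because brief waking visual cues can reduce drift with no detectable gain in accuracy. Drift has not been shown to be the more sensitive score, and the reason to choose it is that you are asking about stabilization. Use the drift difference for your main regression, and present the error regression with it.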